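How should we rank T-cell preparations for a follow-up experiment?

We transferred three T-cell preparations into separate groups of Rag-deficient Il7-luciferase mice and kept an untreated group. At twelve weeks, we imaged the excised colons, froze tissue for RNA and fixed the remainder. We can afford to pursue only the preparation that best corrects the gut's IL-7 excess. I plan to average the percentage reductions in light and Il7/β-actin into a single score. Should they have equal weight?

Keep them separate, because that score could penalize your best preparation. Effective reconstitution can lower light while raising Il7/β-actin.

T cells consume the excess IL-7 that drives overgrowth of the producing epithelium. Fewer producers emit less light, but their disappearance removes β-actin along with Il7, leaving the ratio largely unaffected. Meanwhile, weaker IL-7 receptor signaling apparently lifts repression of Il7, pushing the ratio upward. Not every laboratory finds this pattern, so verify it against your untreated group before ranking anything.

1. Start with the fixed tissue. Quantify crypt height, producers per crypt and the Ki67-positive fraction. Reversal of hyperplasia should carry the most weight. Score colitis too, since leukocyte RNA could lower Il7/β-actin and make a harmful preparation win under your original rule.
2. Examine qPCR separately. A modest increase is compatible with successful consumption.
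3. For each preparation, divide the week-twelve fold change in light by the fold change in producers. This approximate activity per cell should shift the same way as qPCR. Investigate any mismatch.
4. Confirm feedback in Rag-deficient hosts without the IL-7 receptor. Expect no hyperplasia, elevated baseline mRNA and no transfer effect. A good preparation should move receptor-competent hosts toward that mRNA level.
5. Confirm consumption by checking that receptor-deficient T cells engraft yet leave the overgrowth in place. Mice whose only T cells are naive and of irrelevant specificity should resemble successful recipients, making inflammatory induction unlikely.

Pursue the preparation that restores crypts and reduces light without colitis, provided its per-cell estimate agrees with qPCR. Differences may be faint after antibiotics, in germ-free mice or in small intestine, and selective loss of a minor producer population would undermine the cancellation. To claim that the protein excess is corrected, measure available IL-7 separately. To claim increased transcription per cell, measure nascent RNA in sorted producers.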